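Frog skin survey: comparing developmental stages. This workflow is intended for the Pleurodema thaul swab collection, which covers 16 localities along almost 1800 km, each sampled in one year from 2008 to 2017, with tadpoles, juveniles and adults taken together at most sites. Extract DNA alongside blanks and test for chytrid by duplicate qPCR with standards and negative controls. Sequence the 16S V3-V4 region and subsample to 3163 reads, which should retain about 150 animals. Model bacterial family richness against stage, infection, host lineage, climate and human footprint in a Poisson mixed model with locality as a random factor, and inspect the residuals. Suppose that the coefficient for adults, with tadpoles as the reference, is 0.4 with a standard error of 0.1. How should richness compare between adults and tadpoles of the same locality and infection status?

With the usual log link, a Poisson coefficient describes a ratio of expected counts. Exponentiating 0.4 gives 1.49, and the approximate 95% interval of 0.20 to 0.60 on the log scale becomes about 1.2 to 1.8.

Before accepting that, I'd consider the nine-year spread in collection dates. Storage time or real differences between years could shift richness, and because each locality was sampled in only one year, such shifts cannot be cleanly separated from locality. They could affect the climate, footprint or lineage coefficients, and any part of the infection effect that rests on differences between sites. The stage comparison is much better protected. Tadpoles and adults were collected together at most sites, so they share a year and storage history, and the locality term absorbs shifts common to both. To manufacture a 50% difference, the few sites with incomplete stage coverage would need both a strong date effect and enough weight to override the comparisons within sites. That seems unlikely.

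Subsampling to 3,163 reads will also miss some rare families. Effort is equal for every animal, however, so the comparison is fair as richness detected at that depth, although it isn't a complete census of the skin.

Adults should therefore have about 1.5 times the bacterial family richness of tadpoles from the same locality and with the same infection status, holding the other predictors equal. That is about 49% more families, with a 95% interval of roughly 23% to 81% more. Where tadpoles average 40 families, for example, you would expect comparable adults to average about 60.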